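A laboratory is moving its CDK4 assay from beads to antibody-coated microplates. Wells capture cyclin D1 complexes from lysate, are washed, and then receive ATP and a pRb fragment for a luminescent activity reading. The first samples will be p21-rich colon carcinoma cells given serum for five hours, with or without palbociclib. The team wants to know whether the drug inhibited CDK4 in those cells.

**What is wrong with the usual comparison of treated and untreated wells?** It can miss effective inhibition. Cyclin D1 complexes keep their T172 phosphorylation and are active once the drug washes off.

**Where should a decrease appear?** It should appear in parallel p21-capture wells. Palbociclib apparently leaves active complexes p21-free, so neither capture replaces the other. Evidence comes from one line, so run both to check.

**What establishes inhibition?** Phospho-pRb over total pRb must fall in whole lysates. If it does, bright cyclin D1 wells do not justify more drug.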